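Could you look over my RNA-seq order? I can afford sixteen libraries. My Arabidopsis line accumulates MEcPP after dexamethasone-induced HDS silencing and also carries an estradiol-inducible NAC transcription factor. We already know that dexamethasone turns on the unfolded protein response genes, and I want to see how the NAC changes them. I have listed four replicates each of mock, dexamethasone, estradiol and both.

Reassign the eight unstressed libraries to the parental silencing line, four with dexamethasone plus vehicle and four with both inducers. Estradiol can blunt MEcPP-driven unfolded protein response transcripts without any estradiol-responsive construct, even with silencing and MEcPP unchanged. Sequencing would record that as regulation by your NAC.

Treat everything together, fit the counts with `~ genotype + estradiol + genotype:estradiol`, and report the interaction with its confidence interval. It subtracts the parent's log2 response from your line's. Support so far covers only BiP3 and spliced bZIP60, so let your parental libraries show which genes are affected.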